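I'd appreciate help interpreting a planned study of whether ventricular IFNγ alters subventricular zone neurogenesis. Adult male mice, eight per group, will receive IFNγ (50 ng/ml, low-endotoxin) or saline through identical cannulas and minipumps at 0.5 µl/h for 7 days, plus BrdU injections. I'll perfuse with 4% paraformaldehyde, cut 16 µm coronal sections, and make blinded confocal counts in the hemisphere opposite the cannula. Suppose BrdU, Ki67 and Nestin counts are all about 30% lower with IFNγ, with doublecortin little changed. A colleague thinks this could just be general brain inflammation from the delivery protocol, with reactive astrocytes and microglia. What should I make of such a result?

For delivery injury to explain the difference, it would have to be greater in the IFNγ group. Both groups have the same surgery, cannula, pump and infused volume, and you are counting blind in the opposite hemisphere, away from the track. The low-endotoxin preparation, totalling only about 4 ng over the week, also makes contaminant-driven inflammation unlikely.

IFNγ itself may activate microglia or astrocytes, but that would be one route by which it acts. It would matter for a claim of direct action on progenitors, while your question is whether ventricular IFNγ alters the niche.

Lower BrdU and Ki67 counts agree in indicating fewer dividing cells, and lower Nestin counts suggest a smaller progenitor pool. Stable doublecortin means neuroblast numbers are largely maintained at day seven, so you would not yet have evidence of reduced neuron production.

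Provided the difference is clear against variation between mice, conclude that IFNγ reduces subventricular zone proliferation and progenitor numbers by about 30%, beyond any effect of the delivery procedure.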